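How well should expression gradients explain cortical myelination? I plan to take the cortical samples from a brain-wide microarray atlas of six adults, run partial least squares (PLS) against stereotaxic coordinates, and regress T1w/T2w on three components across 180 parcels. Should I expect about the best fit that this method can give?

Best answer: You would be learning spatial axes from just the region you want to explain, and that region is comparatively uniform. When an axis runs through a larger structure, a short stretch probably defines it poorly, because the strong contrasts lie elsewhere. Cortical gradients may be such stretches of brain-wide axes, so expect a lower R² than you could get, which would understate the link between expression and myelination.

Fit the PLS on cortex, subcortex, brainstem and cerebellum, even though your target is cortical. Correct donor effects across all structures together, and use standardized (|x|, y, z) as the response. Select cortical samples only when you project the scores onto the surface. The advantage rests on one atlas and may partly reflect sample number, so run your original version as a control and bootstrap the difference in R².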